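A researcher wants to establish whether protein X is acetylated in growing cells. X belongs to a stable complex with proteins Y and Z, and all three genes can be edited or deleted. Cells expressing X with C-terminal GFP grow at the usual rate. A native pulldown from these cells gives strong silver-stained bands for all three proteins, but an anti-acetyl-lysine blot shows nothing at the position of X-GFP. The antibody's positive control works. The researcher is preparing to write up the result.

**1. Can the researcher conclude that X is not acetylated?**

No. The blot describes X-GFP, and a terminal tag can suppress the very modification under test. Growth and assembly can both survive that loss. The yeast septin Shs1 behaves this way with C-terminal GFP, and apparently with an epitope of only 3 kDa, so shrinking the tag does not settle the matter. Nor does placing it far from known sites, because a terminus may be needed for acetylation elsewhere in the protein.

**2. What experiment should come next?**

The essential change is to leave X untagged and recover it through a partner.

- Tag Y or Z, choosing whichever recovers X well and migrates away from it as a fusion.
- Lyse and wash under conditions that preserve the complex.
- Split the eluate between a silver stain and blots. Find a gel that visibly separates X from its neighbors, since predicted masses can mislead.
- Probe with two independent anti-acetyl-lysine antibodies if possible, because their site preferences differ, and read the untagged X band.
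- Establish that this band is X by mass spectrometry or by its disappearance when the X gene is deleted.
- Calculate the acetyl signal at X divided by the amount of X recovered, and use that ratio to compare lanes.

**3. How should the outcome be interpreted?**

If native X has a clearly higher ratio than X-GFP on the same blot, the original result was a false negative. If both are blank, acetylation is undetected with these antibodies under these conditions. A blank band for the tagged partner is inconclusive, because it now carries the same risk. Any tagged X intended for later work, including plasmid constructs for mutagenesis, needs checking against native X.

Suppression is documented here only by unquantified blots of one protein, and its mechanism is unknown. X may tolerate a tag, and the partner's tag may have effects of its own. Trying both Y and Z as bait helps check that.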